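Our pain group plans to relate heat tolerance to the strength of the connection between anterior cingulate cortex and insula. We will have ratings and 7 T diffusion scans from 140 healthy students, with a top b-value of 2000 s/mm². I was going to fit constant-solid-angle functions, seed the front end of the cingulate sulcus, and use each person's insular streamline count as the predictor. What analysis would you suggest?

The standard move is to regress on raw counts, but most of yours are likely to be zero. Anterior–posterior orientations dominate deep frontal white matter and keep streamlines from crossing laterally, so a zero need not mean a weak connection.

If your first run lacks the route, align the students and calculate the across-subject standard deviation for every voxel and direction. Divide the amplitudes in that crossing region by it, then retrack unchanged. Most missing routes will appear, although their counts aren't known to reflect axons. Report the regression with both corrected and uncorrected counts.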